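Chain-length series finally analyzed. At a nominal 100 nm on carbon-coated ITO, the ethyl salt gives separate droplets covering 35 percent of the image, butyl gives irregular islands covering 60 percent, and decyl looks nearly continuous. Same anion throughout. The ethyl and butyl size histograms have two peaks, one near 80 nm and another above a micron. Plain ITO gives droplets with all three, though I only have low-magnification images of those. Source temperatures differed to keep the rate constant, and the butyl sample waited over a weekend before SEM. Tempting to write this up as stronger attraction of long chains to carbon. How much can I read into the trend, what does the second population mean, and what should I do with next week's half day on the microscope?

First check that the carbon survived. Ionic liquids can displace thin evaporated carbon from ITO, and 100 nm (roughly 130 monolayers) may be enough. Your 80 nm population could be droplets on exposed ITO, probably making the carbon seem less wettable.

If it's intact, large droplets are probably coalescing while new ones nucleate in the cleared gaps, and ripening during storage could contribute. Check that 80 nm is well above your detection limit and isn't carbon grain.

With intact carbon, you can report that wetting improves with chain length, but not yet that attraction is stronger. Longer chains also lower surface tension and raise viscosity, so decyl may spread more easily or just dewet more slowly. The ITO droplets suggest the substrate matters, though the magnifications need matching. Butyl's weekend makes it your weakest point, while source temperature matters less at equal rate unless it warmed the substrate or decomposed the salt.

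For the half day, prepare all three salts on both substrates at about 35 nm, to limit damage, with the same delay before imaging, then work in this order:

- Spend an hour on the old samples at 20,000 to 100,000×, against undosed carbon and ITO. Check gaps and decyl pinholes for ITO grain and retracted carbon, and look for ageing.
- Spend two hours imaging all six new samples at matched low and high magnifications, away from coating edges, with three fresh fields each and low beam dose, since the beam can solidify the liquid.
- Use the remainder for tilted views and a scratch through decyl to test continuity.

Confirm suspect patches by AFM steps matching the carbon thickness, and compare salts only at a dose the carbon survives with all three. Separately, measure surface tensions and contact angles on intact carbon. Together they give the work of adhesion, which tests your attraction claim.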